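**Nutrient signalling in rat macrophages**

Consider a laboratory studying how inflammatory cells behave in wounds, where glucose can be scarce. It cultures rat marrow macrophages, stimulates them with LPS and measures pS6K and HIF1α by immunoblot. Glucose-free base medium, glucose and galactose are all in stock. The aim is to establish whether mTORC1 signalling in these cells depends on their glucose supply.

The decisive treatment is reduced glucose with no sugar added in its place. Galactose restricts glycolysis but can leave the energy supply intact. Activated mouse dendritic cells given galactose stop producing nitric oxide, which frees their respiration. AMPK consequently remains inactive and mTORC1 continues signalling, whereas low glucose activates AMPK and suppresses mTORC1. Both treatments abolish HIF1α, which has a separate glucose requirement, so its disappearance cannot establish mTORC1 inhibition.

As a starting protocol, stimulate for 8 hours in normal medium, since early activation needs glycolysis. Wash, then transfer the cells to 10, 5, 2 or 0 mM glucose with dialysed serum. Run 10 mM galactose separately, and include 20 nM rapamycin to mark inactive mTORC1. About 20 hours later, check viability and blot pACC, pS6K, pS6 and HIF1α. Rising pACC with falling pS6K indicates energy stress accompanied by mTORC1 inhibition.

The evidence is qualitative and comes from one mouse culture system, so let pACC show whether rat macrophages behave alike. Cells that cannot increase respiration, including hypoxic cells, may activate AMPK even in galactose.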